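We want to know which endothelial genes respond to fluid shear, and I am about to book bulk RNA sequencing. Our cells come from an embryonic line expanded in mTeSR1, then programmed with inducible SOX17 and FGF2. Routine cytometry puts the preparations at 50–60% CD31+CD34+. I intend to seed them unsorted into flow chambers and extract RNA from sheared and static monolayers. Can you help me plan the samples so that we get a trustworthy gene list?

Improve the starting population before booking the sequencer. Nearly half your cells lack the full progenitor profile, and their RNA will enter every library. If shear detaches one population preferentially, a change in composition will also resemble gene regulation. More replicates cannot remove that bias.

The first thing to change is the stem cell medium. Carry the undifferentiated line through about three passages of albumin-free E8, then apply your existing induction. Cells prepared this way can reach around 90% double-positive, whereas adding FGF2 to unadapted cultures does not close the gap. Because this rests on one line in one laboratory, run an mTeSR1 culture in parallel and harvest both on the same day.

Choose that day using CD31/CD34 and VE-cadherin staining across days 5–8. Do not accept CD34 or VE-cadherin alone, as either can appear without CD31.

Once purity is satisfactory, make at least three independent preparations with the same medium history. Split each between shear and static chambers, check CD31 in spare chambers afterward, and analyze the libraries as pairs.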